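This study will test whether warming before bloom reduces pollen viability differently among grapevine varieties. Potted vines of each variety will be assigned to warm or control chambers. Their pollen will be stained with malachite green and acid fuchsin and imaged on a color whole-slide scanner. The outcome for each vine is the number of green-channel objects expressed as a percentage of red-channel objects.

Size limits will be calibrated per channel from hand-classified scans covering every variety and treatment. The red minimum will sit below the smallest aborted grain, and the green minimum immediately below the smallest viable grain.

A common low limit could admit the fuchsin-positive blobs, probably escaped cytoplasm, that accompany viable pollen in some varieties. Being detected only in green, they raise apparent viability reproducibly and could distort varietal comparisons. Because the filter's benefit is unmeasured on this scanner, we will verify percentages manually within each variety and treatment.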